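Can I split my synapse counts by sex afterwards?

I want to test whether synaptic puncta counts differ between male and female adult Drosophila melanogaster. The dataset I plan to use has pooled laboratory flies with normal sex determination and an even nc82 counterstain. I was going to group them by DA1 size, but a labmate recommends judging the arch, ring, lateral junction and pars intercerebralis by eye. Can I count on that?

Yes. Those regions are visibly larger in males, and informed observers get essentially 100% right in unregistered nc82 stacks. DA1 alone omits the stronger statistical signal in the first three, though the two approaches haven't been compared for accuracy. Wrong assignments would blur your puncta comparison.

Using known-sex examples, learn the ring around the mushroom body peduncle, the arch above the central complex, their lateral junction, and the pars intercerebralis at the dorsal midline. Pass a blind check on about 20 brains per sex, then assign sex from the nc82 channel before counting.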